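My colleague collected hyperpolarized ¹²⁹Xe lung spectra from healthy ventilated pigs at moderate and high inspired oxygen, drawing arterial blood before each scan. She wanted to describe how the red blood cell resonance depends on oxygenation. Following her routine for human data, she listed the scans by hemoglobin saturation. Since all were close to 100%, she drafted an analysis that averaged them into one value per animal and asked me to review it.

The pig red cell shift falls as oxygenation rises, opposite to human blood, and appears to keep falling after hemoglobin is saturated. Her averaging could therefore hide a drop of about 2 ppm between 40% and 100% oxygen. She should keep the scans separate and regress shift on measured arterial oxygen pressure, accounting for animal. She should also report the distance to the membrane peak. That peak stays put, so a real response narrows the gap, whereas reference drift moves both equally. The evidence is thin, so she should estimate her own slope.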